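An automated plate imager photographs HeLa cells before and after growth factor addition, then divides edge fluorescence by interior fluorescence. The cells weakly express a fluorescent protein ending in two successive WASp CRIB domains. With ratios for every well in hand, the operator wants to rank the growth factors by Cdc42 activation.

Each score is R_after/R_before, or 1 + ΔR/R_before, so a raised starting ratio shrinks the score for any given increase. Directly repeated WASp CRIBs can raise it by occupying the membrane before treatment, even under weak promoters. Extra avidity can thus spoil the baseline.

Lower that denominator by placing the fluorescent protein between the CRIBs or attaching one CRIB to dimericTomato. Either partly prevents prelocalization and outperforms a single-domain fusion. Since the baseline evidence is only qualitative, compare untreated wells against free fluorescent protein, exclude strongly rimmed designs, and then rerun the plate.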